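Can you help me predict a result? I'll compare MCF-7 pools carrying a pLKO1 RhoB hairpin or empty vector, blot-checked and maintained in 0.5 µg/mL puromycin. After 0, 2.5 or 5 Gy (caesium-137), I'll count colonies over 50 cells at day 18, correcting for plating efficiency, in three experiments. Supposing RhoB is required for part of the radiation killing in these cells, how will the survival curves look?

A cell in either pool receives DNA breaks during a brief irradiation, repairs many over the following hours, and then either resumes sustained division or loses that ability through arrest, senescence or death. A knockdown cell enters this period already short of RhoB, and its integrated hairpin continues to limit any induction. If RhoB is needed for part of the killing, that cell has a better chance of founding a colony.

During the 18-day wait, the cell also faces sparse plating and, if selection continues, puromycin. Both vectors confer resistance, however, and each pool's unirradiated plating efficiency corrects for its baseline losses. To distort the curves, selection would have to interact with radiation substantially and differently in the two resistant pools, which is unlikely at 0.5 µg/mL. Eighteen days also gives a temporarily arrested survivor ample time for the roughly six doublings needed to pass 50 cells.

The hairpin could conceivably deplete RhoA too, changing division or survival for another reason. That requires substantial pairing with RhoA mRNA, and the transcripts differ considerably more than the proteins do. A hairpin designed for RhoB is therefore unlikely to remove enough RhoA to dominate the result. A sequence comparison and RhoA blot would check the attribution, but nothing given suggests a different prediction.

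On a plot of log surviving fraction against dose, both curves will start at one and fall, with the RhoB knockdown curve shallower and above the empty-vector curve at 2.5 and 5 Gy. The proportional separation will probably be greater at 5 Gy. Knockdown cells will still show substantial killing, because depletion is incomplete and RhoB-independent routes remain.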